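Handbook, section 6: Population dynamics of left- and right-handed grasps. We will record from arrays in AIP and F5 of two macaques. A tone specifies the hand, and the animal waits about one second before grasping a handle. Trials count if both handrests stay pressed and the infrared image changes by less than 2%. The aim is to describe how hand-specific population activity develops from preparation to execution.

It is customary to treat accepted trials as motionless, but movements below the threshold can reveal the instructed hand. This is known from just one macaque, and not every animal does it. Such movements may explain brief hand tuning after the cue, although a real cue or selection signal could look identical.

1. Save continuous motion traces for both hands, because a pass/fail flag discards the evidence you need.
2. Reference each trace to a period before the tone. A later reference could hide an early shift in posture.
3. Decode each instruction from motion in accepted trials, across cue and delay, with a cross-validated linear classifier. This is the essential step. Do it separately for each animal, since pooling can obscure one animal's habit.
4. Repeat with shuffled labels to establish chance. If real labels reliably do better, you have flagged a possible confound, though you have not removed it.
5. Look for the same tuning in any animal with uninformative motion, where visible movement is an unlikely explanation.
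6. In a flagged animal, compare left and right firing in motion-matched trials and in equally sized random subsets. The subsets show what merely losing trials does.
7. To describe shared dynamics, run demixed principal component analysis on the pooled data and on each animal. Reconstruct activity from pooled components that correlate at 0.6 or more with a component in every animal. This largely removes the animal-specific hand transient and preserves F5's delay hand tuning, costing about 5% of the variance, mostly unrelated to hand. The resulting agreement is partly built in and does not show that movement caused the removed signal.

Where motion decodes at the shuffled level, retain the preparatory reading. Elsewhere, report tuning that vanishes only with matching as movement-linked, and keep surviving tuning as a candidate cue or selection signal.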